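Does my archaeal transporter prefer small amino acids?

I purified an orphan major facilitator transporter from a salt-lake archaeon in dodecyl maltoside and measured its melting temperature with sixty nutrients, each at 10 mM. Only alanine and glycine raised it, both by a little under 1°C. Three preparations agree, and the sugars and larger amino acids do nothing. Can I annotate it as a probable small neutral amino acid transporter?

Best answer: Not yet. At just 10 mM, these two compounds can add roughly 0.5–1°C to the melting temperature of detergent-purified carriers that transport something else entirely. That evidence comes from a few mitochondrial carriers, so you need to measure how large the effect is in your family and detergent.

Your repeats establish that the shift exists. They cannot establish recognition, and neither can the pattern of hits. Similar molecules may share a nonspecific effect, which will top any library that lacks the real substrate.

Obtain several family members with known substrates unrelated to amino acids, such as sugar transporters. Match buffer, detergent and lipid as closely as you can, then melt them alongside your orphan with each hit at 10 and 50 mM. For every protein, calculate ΔTm = Tm(with compound) − Tm(without compound), taking errors from independent preparations.

If the sugar transporters also gain stability, leave the annotation open and screen more compounds. If yours alone responds, or responds far more strongly, test uptake in liposomes before naming its function.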